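Seeing far more deep pigment on the ultraviolet-exposed face of a mouse ear than on its shaded face, you might credit the whole difference to tanning. Part of it is an unexplained loss on the shaded face, and the ear's total changes little. Whenever treatment lowers the yardstick, relative measurements overstate the gain. We ask users of the imaging core to keep this in mind when booking.

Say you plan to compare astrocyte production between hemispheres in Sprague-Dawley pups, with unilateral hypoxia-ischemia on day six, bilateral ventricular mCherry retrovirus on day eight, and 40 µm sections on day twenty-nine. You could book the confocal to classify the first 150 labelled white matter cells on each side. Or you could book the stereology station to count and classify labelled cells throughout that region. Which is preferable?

A fixed quota gives astrocytes relative to a total that you never see. That total is your yardstick, as the shaded face was, and if it drops you could report extra astrocytes where there are only fewer other cells.

In this preparation you should expect it to drop. Although stem cells withstand the insult and increase, the injured hemisphere ends up with fewer labelled cells, probably because the dividing progenitors that take up retrovirus are scarce at injection.

Book the stereology station. Bring us a pilot fixed 48 hours after injection, so that we can base the sampling on cells actually infected. Half the contralateral count calls for about twice the injured tissue. Add hypoxia-only shams to check your baseline. In the final series, report each fate as both a fraction and an estimated number. If the injured region holds half as many labelled cells, its astrocyte share must more than double before you report an increase in number.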